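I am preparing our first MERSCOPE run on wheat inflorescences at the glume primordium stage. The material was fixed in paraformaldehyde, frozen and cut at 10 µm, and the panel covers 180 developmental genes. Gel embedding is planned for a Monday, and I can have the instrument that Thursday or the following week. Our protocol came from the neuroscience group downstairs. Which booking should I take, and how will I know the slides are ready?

Take Thursday. Your borrowed protocol will tell you to wait for transparency, but these sections can give good data without reaching it. The cell walls probably withstand the treatment.

Before hybridizing, photograph the unstained sections at 10× in the DAPI channel and note the illumination. Bleach in 70% ethanol for 3–8 hours, then photograph them identically, favoring the longer time if they still glow.

On Monday, put the embedded sections in clearing buffer with proteinase K at 47 °C. On Tuesday, switch to buffer without enzyme at 37 °C, however they look. Seeing tissue is no reason to repeat the digest.

Early on Thursday, inspect autofluorescence again and add 3 hours of bleaching if it is high. Apply DAPI and PolyT and confirm that both worked. Load if the background has dropped and the nuclei are easy to pick out.

There is no established brightness threshold, so save your photographs and compare them with decoded counts, blank barcodes and marker patterns. Prepare spares too, since adhesion and RNA quality vary.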